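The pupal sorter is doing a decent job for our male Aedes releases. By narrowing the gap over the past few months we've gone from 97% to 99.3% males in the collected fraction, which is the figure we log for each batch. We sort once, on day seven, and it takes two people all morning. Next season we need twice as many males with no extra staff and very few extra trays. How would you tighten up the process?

Start by measuring how many males you discard. Your 99.3% is purity, and narrowing the gap has probably sent more large males out with the females. Sorting once also misses males that emerge earlier or pupate later.

For three batches, estimate starting larvae, males collected, rejected pupae and leftover larvae, and sex about 200 rejects. Assume half the starting larvae were male. At 40% recovery, doubling from the same trays is conceivable, whereas at 70% you also need more production.

- If many males are still larvae, return them to trays and sort again 24 hours later. If you find pupal skins, start on day six. Check purity each time, as later collections contain more females.
- If males are among the rejects, make sizes more uniform by hatching within a few hours, aliquoting equal larval numbers, weighing food and holding water at 27 to 28°C. Then trial slightly wider gaps, staying within your programme's female limit, since released females bite.
- If recovery is already good, restock trays the day they empty and test 25 to 50% higher density in a few, keeping food per larva constant and checking male size and flight.

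To free time for a second sort, pool trays of the same age through a sieve and measure pupae by calibrated volume. If labour still limits you, an automated sorter is the purchase to argue for. From now on, log males per tray and per staff hour beside purity.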